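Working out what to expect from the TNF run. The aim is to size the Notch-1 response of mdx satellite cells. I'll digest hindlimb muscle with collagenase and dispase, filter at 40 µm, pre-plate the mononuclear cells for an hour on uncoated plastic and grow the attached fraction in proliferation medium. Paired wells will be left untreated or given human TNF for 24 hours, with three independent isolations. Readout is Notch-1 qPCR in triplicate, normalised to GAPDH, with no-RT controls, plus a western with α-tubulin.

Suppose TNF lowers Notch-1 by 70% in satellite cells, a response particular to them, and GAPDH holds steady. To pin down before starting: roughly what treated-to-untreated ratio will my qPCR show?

The fraction being kept is the one that attaches to uncoated plastic within an hour. Those cells are mainly fibroblasts and fibro-adipogenic progenitors, along with macrophages, all abundant in mdx muscle. Satellite cells attach slowly and mostly remain in the supernatant, so this protocol discards the cells I want.

Would the mixture change the answer? A modest contamination would only soften the response: with 90% of the Notch-1 signal coming from satellite cells, the ratio would be 0.37 instead of 0.30. Here, though, the other cells will be the bulk of the culture, and the fibroblasts will grow well in proliferation medium.

With GAPDH steady and the response confined to satellite cells, the ratio is 1 − 0.7f, where f is their share of the Notch-1 mRNA in untreated wells. Taking a rough guess of 5 to 15% for f gives about 0.97 to 0.90. Satellite cells may express more Notch-1 per cell, but even a 30% share gives only 0.79. A ratio of 0.9 is a shift of about 0.15 cycles, within ordinary qPCR scatter, compared with 1.7 cycles for the full response. Three isolations are unlikely to resolve that, and the western will be diluted in the same way. Pairing the wells and running no-RT controls won't reveal that the cell type is wrong.

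The fix is to transfer the unattached cells after the pre-plate onto collagen- or Matrigel-coated dishes, repeating the pre-plate or sorting if needed. I'll stain each isolation for Pax7 and MyoD before adding TNF. A highly myogenic culture should then give roughly 0.3 to 0.4.

As written, I should expect a ratio of roughly 0.9 to 1.0, which would look like no response despite a real 70% fall in satellite cells.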